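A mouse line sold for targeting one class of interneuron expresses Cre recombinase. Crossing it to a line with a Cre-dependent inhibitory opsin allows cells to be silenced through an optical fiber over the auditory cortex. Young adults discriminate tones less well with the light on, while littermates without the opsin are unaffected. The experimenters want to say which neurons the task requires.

Light silences illuminated cells that express the opsin, whatever the line is called. The deficit therefore reflects all those cells, and littermate controls cannot separate them. Each class contributes its cell number multiplied by its labeled fraction to that pool, so both must be counted. At the tested age and site, classify cells with independent markers. Calculate coverage as labeled cells of a class divided by all its cells, and specificity as labeled intended cells divided by all labeled cells. Every substantially labeled class remains a candidate until an experiment spares it.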